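When does applying a chemical fail to deliver it? A greasy insecticide can dissolve perfectly yet leave citrus psyllids, small sap-feeding insects, unharmed. A trace of surfactant reveals its potency, probably by helping it spread over and cross their waxy surface.

Likewise, a brief acid treatment prepares several bacteria well for protein analysis, but yields far fewer identified fragments from Staphylococcus aureus than beating with beads does. The wall possibly stays partly intact. Both shortfalls suggest a covering that the treatment cannot get past.

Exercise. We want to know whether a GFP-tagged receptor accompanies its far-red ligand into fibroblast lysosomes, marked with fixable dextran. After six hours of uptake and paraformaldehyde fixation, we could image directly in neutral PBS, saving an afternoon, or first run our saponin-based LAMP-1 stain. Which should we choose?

Solution. The covering here is the lysosomal membrane, and the treatment is neutral buffer. If the interior stays acidic, GFP stays dim, and the receptor seems to have recycled or been destroyed. In fixed endothelial cells, saponin can reveal otherwise undetectable lysosomal GFP. The acid explanation is unproven, and masking in fibroblasts is only a suspicion.

Choose the second route, because fixation and neutral buffer alone do not guarantee visible GFP. Use 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Keep a parallel dish without detergent, image both identically, and measure GFP within dextran-positive compartments in each, since LAMP-1 also marks late endosomes. A gain after saponin would establish masking.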